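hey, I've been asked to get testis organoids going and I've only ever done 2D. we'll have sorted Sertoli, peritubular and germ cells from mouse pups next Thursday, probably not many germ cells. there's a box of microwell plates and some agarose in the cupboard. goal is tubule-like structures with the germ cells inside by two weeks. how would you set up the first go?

I'd aggregate in the microwells, then grow on agarose at the air-liquid interface, which favours tubule formation.

Treat the wells with anti-adherence rinse and spin out bubbles. Seed about 2,000 cells per microwell, starting around 70% Sertoli, 20% peritubular and 10% germ cells, and spin at 100 g for 3 minutes. Use alpha-MEM with 10% KnockOut Serum Replacement at 34°C. If germ cells are scarce, make fewer aggregates.

The next day, soak 1.5% agarose blocks in medium. At 48 hours, transfer touching clusters of aggregates on top, keeping medium halfway up the blocks. Feed every two to three days.

Stain on days 7 and 14 for SOX9, DDX4, smooth muscle actin and laminin. Include unsorted cells if possible: if only those form tubules, add back interstitial cells next time.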